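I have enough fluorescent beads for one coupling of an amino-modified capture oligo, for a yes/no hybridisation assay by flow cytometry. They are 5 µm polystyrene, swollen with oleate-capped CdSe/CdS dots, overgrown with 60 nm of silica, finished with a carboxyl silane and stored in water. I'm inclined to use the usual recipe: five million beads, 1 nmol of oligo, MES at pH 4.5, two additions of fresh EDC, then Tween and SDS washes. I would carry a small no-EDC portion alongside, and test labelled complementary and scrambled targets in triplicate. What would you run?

The dots would be the obvious worry at pH 4.5, since acid can strip oleate and quench their emission. Yours, however, sit in polystyrene beneath 60 nm of silica. Even if that shell is porous, aqueous MES will not swell the polymer, and hydrophobic dots have little route out during brief Tween and SDS washes. I think serious dimming or leaching is unlikely.

The outer surface is less certain, because silica and its silane can slowly hydrolyse in water, releasing some carboxyl groups into the storage liquid. You give no sign of prolonged or alkaline storage, though, and mildly acidic coupling is gentle on silica. A yes/no readout also tolerates modest loading. You are offering about a hundred million oligos per bead, so most can end up in the supernatant while still leaving ample signal.

Much of the EDC will hydrolyse, which the second fresh addition covers. Oligo could adsorb without bonding, but the negatively charged surface and detergent washes discourage that, and your no-EDC portion would reveal it. Target sticking through its dye, or to EDC by-products on the surface, would show up with the scrambled sequence. Those controls also carry the same dots, so spillover into the reporter channel should not pass for hybridisation. Some beads will be lost to tube walls, but you need only thousands per measurement.

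Run the usual recipe as you have described it, with the small no-EDC portion alongside and both targets in triplicate. Gate on single fluorescent beads, and call the result positive when the complementary signal on coupled beads stands clearly above both controls.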